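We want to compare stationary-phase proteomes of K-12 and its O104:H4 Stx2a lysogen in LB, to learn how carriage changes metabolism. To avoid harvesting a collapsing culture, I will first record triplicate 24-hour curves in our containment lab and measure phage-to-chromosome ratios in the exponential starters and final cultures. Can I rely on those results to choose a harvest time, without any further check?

Yes, the curves will tell you whether and when your cultures crash. If the lysogen maintains its OD as well as the parent does, treat those conditions as crash-free. Use the same vessels, medium and aeration for the harvest.

The pilot matters because some of these lysogens double normally, then decline early in stationary phase to around 10–30% of the parent's overnight OD. A harvest chosen by the clock could compare an intact population with the remnants of one, and the protein differences could be mistaken for metabolic regulation.

For the ratio, boil 50 μL of culture for 10 minutes and amplify stx2a and gapA. Subtract the gapA Ct from the stx2a Ct, then subtract the starter's difference from the final culture's to obtain ΔΔCt. The fold change is 2^(−ΔΔCt).

A thousands-fold rise alongside falling OD justifies writing "likely phage-driven lysis." The assay is only semi-quantitative, however, and supplies no cutoff below which induction is harmless. A fall without much rise needs microscopy and viable counts to explain it.

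If the plateau holds, harvest as intended. If it does not, collect both strains at a matched stage before the decline.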